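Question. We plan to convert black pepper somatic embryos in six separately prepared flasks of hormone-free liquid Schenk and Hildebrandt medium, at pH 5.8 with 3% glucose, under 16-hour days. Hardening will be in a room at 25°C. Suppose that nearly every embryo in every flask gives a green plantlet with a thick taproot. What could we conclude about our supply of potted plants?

Model answer. One lucky flask is no concern, since all six would agree. The forecast does rest on an early milestone, and milestones flatter when something needed later has failed unnoticed. In pepper, 3% sucrose creates that gap: most embryos convert, but roots are weak, and only about half the plantlets survive even after a charcoal rooting passage.

These embryos, however, receive glucose, form thick taproots and go to a controlled room. Under those conditions, expect about 99% survival, so the plantlet count is a fair forecast of supply. Pot them directly at about 30 days into equal parts sand and potting soil, with the usual 15 days under moistened clear bags.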